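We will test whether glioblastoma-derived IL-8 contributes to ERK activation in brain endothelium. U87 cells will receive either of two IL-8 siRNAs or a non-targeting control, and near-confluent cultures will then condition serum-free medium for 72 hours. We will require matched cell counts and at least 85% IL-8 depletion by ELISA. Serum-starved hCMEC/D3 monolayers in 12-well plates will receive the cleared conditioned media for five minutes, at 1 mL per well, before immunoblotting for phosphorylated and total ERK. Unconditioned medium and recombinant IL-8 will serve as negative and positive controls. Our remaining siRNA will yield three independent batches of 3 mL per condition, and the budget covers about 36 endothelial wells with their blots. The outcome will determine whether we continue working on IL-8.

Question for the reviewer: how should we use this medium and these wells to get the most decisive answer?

Medium left on near-confluent U87 cells for 72 hours is likely to contain VEGF and several other ERK activators alongside IL-8. A five-minute phospho-ERK blot works well for a single ligand at a chosen dose, but here many ligands at unknown doses converge on a cascade that saturates. If the others already drive it to its ceiling, removing IL-8 could change nothing even though it contributes. IL-8 may also be abundant enough that the remaining 15% still gives a nearly full response. I consider a false negative with undiluted medium a substantial risk, and it would end the project.

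Other concerns are better covered. Matched counts exclude a simple loss of secreting cells, the ELISA excludes failed knockdown, and two siRNAs make an off-target explanation less likely. Recombinant IL-8 will show whether these endothelial cells can respond at five minutes. None of these controls shows whether the response to conditioned medium has room to fall, and more replicate wells at full strength would not show it either.

Dilution addresses this while stretching the limited medium. The useful range is where control medium gives a clear but submaximal signal, and it should be found before the knockdown samples are spent.

I recommend using six wells first, for one batch of control medium undiluted and diluted threefold, ninefold and 27-fold, plus the negative and positive controls. This takes about 1.5 mL. Keep the rest frozen in aliquots, and choose two dilutions on the rising part of the curve, reading the blots within their linear range.

Then use ten wells for each of the three batches. Six take the three conditioned media at both dilutions, two take the controls, and two take the knockdown media at the stronger dilution with recombinant IL-8 restored to the control level. That totals 36 wells and fits the available volumes.

A consistent fall with both siRNAs, reversed by adding IL-8 back, would justify continuing. If the knockdowns closely track the control below saturation while recombinant IL-8 works, a major contribution is unlikely in this model, and I would stop.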